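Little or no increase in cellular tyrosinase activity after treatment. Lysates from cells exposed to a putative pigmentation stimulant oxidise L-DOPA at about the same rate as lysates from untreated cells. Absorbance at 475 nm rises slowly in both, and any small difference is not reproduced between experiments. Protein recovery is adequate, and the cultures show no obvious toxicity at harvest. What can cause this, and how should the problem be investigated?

A slow rise in both lysates suggests a weak assay or low starting tyrosinase, although the compound may be inactive. To distinguish these, run a lysate-free blank, mushroom tyrosinase, and lysate from cells given 10 to 20 µM forskolin for 48 to 72 hours.

- If mushroom tyrosinase is slow, suspect the reagents. Use fresh 2 mM L-DOPA in 0.1 M phosphate, pH 6.8, and read every few minutes at 37 °C for an hour. Subtract the blank slope, since L-DOPA oxidises spontaneously.
- If mushroom tyrosinase works but all lysates barely exceed the blank, suspect extraction or loading. Tyrosinase is a membrane-bound copper enzyme, so lyse in 1% Triton X-100 without EDTA or reducing agents. Try 20 to 100 µg protein, checking that the rate scales with input.
- If activity is measurable but forskolin does nothing, suspect the cells. Use an early passage of a pigment-competent line, harvested at consistent, subconfluent density.
- If only the test compound fails, try fresh stock across several doses at 24, 48 and 72 hours. Wash cells well, since carried-over compound can inhibit the enzyme.
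- If it still fails, it may only amplify α-MSH, a keratinocyte signal missing from monoculture. How often this happens is unknown. In B16F10, add the compound with the highest α-MSH dose that does nothing by itself (titrate around 0.2 nM), and compare with that dose alone at 72 hours.

For persistently weak signals, MBTH trapping, read near 505 nm, is more sensitive. Measure cellular melanin as well, because changes in melanosomal pH can increase pigment without altering lysate activity. If both remain unchanged while forskolin works, report the compound as inactive under these conditions, stating whether it was also tested with low-dose α-MSH.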